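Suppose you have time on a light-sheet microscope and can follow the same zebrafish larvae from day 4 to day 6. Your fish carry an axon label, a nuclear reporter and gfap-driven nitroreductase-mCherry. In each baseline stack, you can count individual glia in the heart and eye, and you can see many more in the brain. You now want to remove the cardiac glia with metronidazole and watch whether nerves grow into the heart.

Your most important decision is where to put the drug. If it goes in the water, you damage central glia too, and even perfect tracking cannot tell you which loss changed the nerves. So inject it into the caudal vein after baseline imaging, and give siblings matched vehicle.

Some of you will object that the injection is diluted about a hundredfold in the body. But that is the average after mixing, and this vein delivers the bolus straight to the heart. Others will say that metronidazole enters nervous tissue. It does, but the amount arriving may be too small to kill. Cardiac cells can disappear with no detectable retinal depletion, although first-pass exposure remains an unmeasured explanation.

Pilot single and daily injections through day 5, and take the lowest exposure that works. On day 6, count nuclei and measure background-subtracted mCherry in both organs. Loss is one minus the treated mean divided by the vehicle mean. If both organs lose signal, lower the dose. The evidence for sparing is slim, so scan the brain too. Then confirm any nerve growth using laser ablation with its own control.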